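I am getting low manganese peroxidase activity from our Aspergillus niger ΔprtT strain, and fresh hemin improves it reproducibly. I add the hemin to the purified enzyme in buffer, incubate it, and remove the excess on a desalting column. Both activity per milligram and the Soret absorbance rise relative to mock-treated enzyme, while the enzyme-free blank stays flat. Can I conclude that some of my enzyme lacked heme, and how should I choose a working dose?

Yes, you can. Heme gets undeserved credit when hemoglobin is fed to growing cultures, where heme-free soy or milk may give the same boost. You added hemin alone after purification, so neither supplemental protein nor altered secretion can explain your gain. Titrate hemin against a fixed amount of enzyme, desalt, and choose the smallest dose at which specific activity and the Soret-to-280 nm absorbance ratio level off. Hemin has a mixed record as a culture supplement, so check it separately before moving it into your growth medium.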